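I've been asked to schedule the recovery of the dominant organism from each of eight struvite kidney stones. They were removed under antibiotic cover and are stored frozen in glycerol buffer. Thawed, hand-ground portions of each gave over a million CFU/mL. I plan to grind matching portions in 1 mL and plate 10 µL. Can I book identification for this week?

Freezing is the obvious worry, but those counts already come from thawed material.

I'm also relying on cells getting out of a solid, and anything left enclosed goes unseen. In sparsely colonized stones, brief grinding can produce false negatives, probably by leaving survivors inside coarse pieces. That is why a short bead beating is preferable for them.

But the failure needs counts near the plating limit of 100 CFU/mL. Mine are ten thousand times higher, using the very same grinding. Even a tenfold poorer release would put about a thousand cells on the plate.

So I'll grind by hand as usual on Monday, streak for single colonies on blood and MacConkey agar, and incubate at 37°C for 48–72 hours. I'll subculture by Thursday and book identification for Friday.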